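Dear colleague,

Seeing equally jumbled mineral on coated and bare tooth enamel, you might decide that the peptide coating cannot guide regrowth. Yet a capable coating can look like that in a strongly supersaturated bath. The solution chosen to hurry growth probably precipitates by itself, burying whatever order the surface would have imposed.

More generally, forcing a process can make material accumulate while the desired structure disappears. Keep that in mind as I restate your plan.

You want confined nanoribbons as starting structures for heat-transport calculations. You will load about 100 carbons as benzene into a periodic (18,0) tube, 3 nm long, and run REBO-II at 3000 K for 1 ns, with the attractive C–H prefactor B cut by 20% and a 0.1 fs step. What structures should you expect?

Your weakened bond corresponds to the rich bath, and your flat ribbon to the aligned enamel. That modest-sounding cut takes the C–H energy from 4.53 to about 3.2 eV. Expect plenty of fused carbon, but probably as cages or incipient inner tubes, so that you would calculate heat transport through the wrong object.

The chemistry differs from enamel's, and here we know it: the hydrogen that obstructs fusion also caps the edges and holds the sheet flat. Nor can you simply choose the gentlest conditions, since unmodified bonds block fusion on this timescale.

You need the narrow interval of about 3.7–4.0 eV. Restore B and raise only the attractive exponent β, from 1.4344 to 1.54 Å⁻¹, giving 3.8 eV. Then try 1.50–1.57 in increments of 0.01. Carry forward hexagon-rich products whose atoms average about 0.6–0.8 Å from their best-fit plane, with roughly 0.26–0.31 bound hydrogens per guest carbon.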